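A mouse watches two others receive a tone and a shock. In the C57BL/6J strain, it then learns that fear more readily itself. House it alone from a day beforehand, however, and it freezes less during the same training. The reason is unknown.

Pseudomonas aeruginosa normally tolerates the antimicrobial triclosan. After brief handling in phosphate-buffered saline, it can form far fewer colonies on rich triclosan agar, although the cells remain alive. This too is unexplained.

In both, an ordinary holding arrangement alters performance in a later test.

**Worked case**

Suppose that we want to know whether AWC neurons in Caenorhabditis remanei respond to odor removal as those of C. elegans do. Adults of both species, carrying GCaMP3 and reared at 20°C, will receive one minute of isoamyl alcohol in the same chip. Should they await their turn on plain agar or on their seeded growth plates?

The waiting plate, like the cage and the saline, lies outside the assay but may govern its result. The resemblance implies no common mechanism, and the direction must come from the worms themselves. Fed animals might make both species look unresponsive, concealing any real difference.

In wild-type C. elegans, coming directly from food can effectively switch off AWC's removal response. The cause is unknown, findings differ between laboratories, and an effect in C. remanei is conjecture. Choose plain agar, but verify the choice in each species, using at least ten fresh animals at each of 0, 15, 30, 60 and 120 minutes, alongside buffer-only switches. If both respond, use the shortest interval reliable for both, measured from leaving food to stimulation.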